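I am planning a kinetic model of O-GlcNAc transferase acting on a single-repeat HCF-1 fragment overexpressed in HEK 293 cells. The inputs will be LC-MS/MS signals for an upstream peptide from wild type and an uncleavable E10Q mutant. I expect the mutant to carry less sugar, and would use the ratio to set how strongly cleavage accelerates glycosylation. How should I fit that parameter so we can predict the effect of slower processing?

Replace your uncleavable reference before fitting anything. Keep glutamate 10 and mutate threonines 17, 19, 21 and 22 of the repeat to alanine, which prevents cutting by disrupting docking. Make a confirming construct that lacks the full recognition sequence, docking residues included.

E10Q lowers upstream glycosylation in its own right, probably because it traps the transferase. Preventing cleavage in either of the other ways leaves glycosylation close to wild type. Your proposed ratio would therefore turn a mutation artifact into a rate constant, and the model would wrongly predict that slower processing means much less sugar.

Express the new constructs at wild-type construct levels and verify that both remain uncut. Measure them, the wild-type precursor and its product separately. For the same peptide in each, calculate:

Glycoform fraction = that glycoform's signal / summed signal of all forms, including unmodified.

Fit to these fractions and leave E10Q out of the coupling estimate. With the similar distributions you should expect, model glycosylation of this peptide as independent of cleavage.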